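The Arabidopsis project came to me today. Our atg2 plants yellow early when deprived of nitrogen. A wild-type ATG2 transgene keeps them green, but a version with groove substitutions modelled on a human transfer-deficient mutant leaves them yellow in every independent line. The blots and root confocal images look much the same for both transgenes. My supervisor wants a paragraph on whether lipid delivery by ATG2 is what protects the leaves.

I need to know what these substitutions actually broke. ATG2 tethers membranes as well as carrying lipid, and our images cannot tell me whether it holds a second membrane. Some human transfer mutants reportedly have tethering defects too. That is only an unquantified in vitro observation, so I can't assume the answer for plants either way.

More lines would just repeat the ambiguity. So would a bulk transfer assay, since less tethering means less transfer.

I'll first look for tethering data on this exact plant variant. Otherwise I need both proteins purified, so I can measure fluorescent liposome capture on membrane-coated beads. I'll include a blank without protein and dilute well below saturation, where a weak tether would show. Then I'll measure transfer by dequenching, keeping lipids, vesicle sizes and partners the same.

Normal capture with lost transfer would let me argue that the leaves need lipid delivery. Until then, my paragraph will say that these residues matter beyond targeting, and that a transfer requirement is plausible but impaired tethering remains a possible explanation.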